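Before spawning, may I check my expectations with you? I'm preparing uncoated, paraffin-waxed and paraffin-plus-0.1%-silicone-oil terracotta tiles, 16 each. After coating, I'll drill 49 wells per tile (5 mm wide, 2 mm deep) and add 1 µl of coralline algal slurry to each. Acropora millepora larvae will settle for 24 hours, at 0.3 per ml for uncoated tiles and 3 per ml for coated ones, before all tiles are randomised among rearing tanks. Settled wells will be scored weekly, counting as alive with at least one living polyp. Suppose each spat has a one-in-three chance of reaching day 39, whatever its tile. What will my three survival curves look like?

I notice that the one-in-three chance belongs to a spat, while the score belongs to a well, which stays alive until its last polyp dies. If deaths are independent, a well starting with n spat survives with probability 1 − (2/3)^n. That gives me 33% for one spat, 56% for two, 70% for three and 87% for five.

So would starting numbers differ? The coated tiles receive ten times the larval density. Wax might deter settlement enough to offset that, but drilling after coating exposes bare terracotta, and every well gets the same algal cue. I therefore expect more spat per occupied well on coated tiles. Even two instead of one creates a 22-point advantage, and randomising among tanks afterwards cannot remove it.

I also wonder whether neighbours will fuse or die together. That would shrink the gap, but their fates would have to be almost perfectly linked to erase it.

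I expect all three curves to start at 100% and then separate. The uncoated curve should fall furthest, to about 33% at day 39 if most wells hold one spat, or somewhat higher otherwise. The two wax curves should run close together above it, ending at roughly 55–85% if wells hold two to five spat, despite no real benefit of wax. I would use equal larval densities, count spat in each well at 24 hours, and either follow individuals or compare wells with equal starting counts. Individual survival should then reach about one third on all three tile types.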